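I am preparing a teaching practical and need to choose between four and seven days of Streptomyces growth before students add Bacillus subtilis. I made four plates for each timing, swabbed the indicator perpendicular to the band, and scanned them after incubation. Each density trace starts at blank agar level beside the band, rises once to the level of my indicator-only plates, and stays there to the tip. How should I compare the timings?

The standard score is the clear distance beside the producer, and its weakness is that it ignores any inhibition beyond the first growth. That matters when an indicator survives close to the band and then thins or disappears farther along. Your traces rise once and remain at control density, so there is no distant inhibition to miss. Go ahead with the standard score.

On each scan, measure along the streak from the Streptomyces edge to where Bacillus growth begins, applying the same boundary criterion every time. Convert pixels to millimeters using the scan resolution. If a plate carries several streaks, average them so that each plate contributes one value.

Calculate the mean and range of the four plates at each timing, then subtract the four-day mean from the seven-day mean. Choose seven days if the gain is clearly larger than the scatter between plates and makes the zone easier to see. Otherwise, use four days and save the preparation time. A ruler will serve your students well for zones like these.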